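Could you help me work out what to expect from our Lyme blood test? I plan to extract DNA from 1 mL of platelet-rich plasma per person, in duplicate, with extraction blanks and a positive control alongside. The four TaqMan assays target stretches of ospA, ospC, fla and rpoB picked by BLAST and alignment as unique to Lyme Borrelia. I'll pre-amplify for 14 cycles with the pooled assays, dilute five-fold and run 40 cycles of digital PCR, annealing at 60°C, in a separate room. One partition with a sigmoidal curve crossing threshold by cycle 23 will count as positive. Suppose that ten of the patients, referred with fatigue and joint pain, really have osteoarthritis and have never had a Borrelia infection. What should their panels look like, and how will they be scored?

These ten people have no Borrelia DNA in their plasma, so their extracts will contain human DNA and perhaps traces from skin microbes or reagents. Osteoarthritis adds nothing that resembles your targets.

With 14 cycles of pre-amplification followed by 40 more, and only one partition needed for a positive, it is reasonable to ask whether that background could be mistaken for Borrelia. For this to happen, two primers would have to bind an unrelated sequence in the right orientation and close together, and the product would also have to bind the TaqMan probe at 60°C. You selected the regions for being unique to Lyme Borrelia, which makes that combination very unlikely. Pooled primers may generate some dimers or stray products, but these lack the probe site, and extra cycles do not ordinarily make them fluoresce. The most plausible microbial cross-reactors would be relapsing fever Borrelia, which carry related fla and rpoB genes, but these patients have never had any Borrelia infection. Cross-reactivity is therefore no reason to expect positives here.

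Your scoring rule also excludes slow fluorescence drift and late, nonspecific signals, because a curve must be sigmoidal and cross by cycle 23. A real target molecule, by contrast, can yield up to roughly 16,000 copies during pre-amplification and would usually light up multiple partitions even after dilution. The separate room limits carryover, and the blanks check for it.

Expect flat amplification traces and no qualifying partitions for ospA, ospC, fla or rpoB in either duplicate, just like the extraction blanks, while the positive control amplifies clearly. All ten patients should be scored negative.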